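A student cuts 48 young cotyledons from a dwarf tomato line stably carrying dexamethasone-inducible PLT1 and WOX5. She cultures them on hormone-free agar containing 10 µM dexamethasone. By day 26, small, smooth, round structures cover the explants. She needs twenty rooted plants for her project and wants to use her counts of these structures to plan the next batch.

**1. Which detail matters most for her plan?**

The dexamethasone is in the agar, so the explants are induced broadly. In such tomato lines, this produces abundant globular structures that fail to become cotyledonary. Her counts therefore do not predict plants. Competition among embryos and excessive transgene expression are possible, unproven causes. She should induce just a small spot, where fewer embryos arise but can mature.

**2. How should she set up the next batch?**

She should form beads by dispensing sterile 1.6% alginate, 10 µl at a time, into excess 1% calcium chloride. These need more than an hour in liquid Murashige and Skoog medium (with vitamins, 20 g/l sucrose and 0.5 g/l MES, at pH 5.8), followed by a second equilibration in that medium with 10 µM dexamethasone.

Fresh young cotyledons then go onto agar with no dexamethasone and no hormones, and each receives a bead on its adaxial, or upper, face. A two-hour loading in plenty of solution and a single bead kept on until embryos emerge are sensible guesses, though none is established.

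Embryos should be visible after about a month. She should pick them when cotyledonary and culture them without inducer, expecting shoots some eleven weeks after induction. If the tissue does nothing, she can renew the beads. If crowded globules stop developing, she can lift the beads sooner or load them with less inducer.

**3. How will she know whether the change helped?**

She should record cotyledonary embryos and rooted plants per explant for loaded beads, solvent-only beads and a few explants on her original agar. A tally of round structures would make the failing treatment look best. Her own comparison matters because the advantage of beads is known only qualitatively. Even success would not prove that localization is responsible, since a bead also delivers less dexamethasone overall.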